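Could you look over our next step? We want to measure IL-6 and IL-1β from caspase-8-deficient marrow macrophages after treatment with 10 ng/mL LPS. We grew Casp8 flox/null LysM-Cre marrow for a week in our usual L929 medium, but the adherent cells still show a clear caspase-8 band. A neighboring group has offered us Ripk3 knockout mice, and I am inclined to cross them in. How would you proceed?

Switch to Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF before accepting those mice. That pairing can produce deficient macrophages with necroptosis intact, whereas losing Ripk3 would erase much of your cytokine phenotype.

Your band probably comes from escapers. The null allele may let one recombination event kill early progenitors, while two floxed alleles may buy them time to mature.

This reasoning is unconfirmed, and not every lab succeeds. Run a small batch beside Cre-negative flox/flox littermates, compare yields, and test the finished macrophages by PCR and immunoblot.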